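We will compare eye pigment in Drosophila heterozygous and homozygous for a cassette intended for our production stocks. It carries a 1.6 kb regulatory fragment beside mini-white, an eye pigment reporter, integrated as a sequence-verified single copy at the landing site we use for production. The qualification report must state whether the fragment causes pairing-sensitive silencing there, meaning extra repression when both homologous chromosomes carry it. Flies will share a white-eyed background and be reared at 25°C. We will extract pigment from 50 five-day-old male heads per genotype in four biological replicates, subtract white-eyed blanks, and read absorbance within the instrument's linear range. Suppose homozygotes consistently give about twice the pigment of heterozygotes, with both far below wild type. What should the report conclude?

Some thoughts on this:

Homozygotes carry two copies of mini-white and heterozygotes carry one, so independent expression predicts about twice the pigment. That prediction is only a model, however, and our report must attribute an effect to the 1.6 kb fragment. What ratio would we get without it? Blanks and linear absorbance ensure that we measure pigment faithfully, but they do not show that pigment is proportional to copy number. Nothing in our two genotypes tests that assumption.

How far it fails cannot be worked out from the design. A small amount of experimental evidence indicates that plain mini-white roughly doubles at some landing sites and rises much more steeply at others. If ours naturally gives a sixfold rise, for example, a doubling would mean that the fragment had removed two thirds of the expected homozygote pigment.

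We should report that the doubling leaves pairing-sensitive silencing unresolved, and complete the qualification only after assaying heterozygotes and homozygotes of a fragment-free cassette at the same site, reared alongside the test flies. A clearly larger rise in that control would indicate silencing, whereas matching rises would support its absence there. Until then, neither conclusion deserves confidence.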